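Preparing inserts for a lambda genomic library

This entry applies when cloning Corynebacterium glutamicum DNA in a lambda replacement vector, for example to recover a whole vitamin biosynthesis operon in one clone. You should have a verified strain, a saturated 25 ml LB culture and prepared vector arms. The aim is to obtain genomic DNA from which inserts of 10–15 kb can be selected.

1. Collect the cells at 4,000 × g for 5 minutes. Avoid grinding or beads, because the resulting 2–8 kb pieces would be smaller than your inserts.
2. Add 2 ml of buffer (250 mM NaCl, 2 mM EDTA, 5 mM DTT, 1 mg/ml RNase A and 2% each of SDS, Triton X-100 and Tween-80). Do not expect detergents to open this envelope unaided.
3. **Include 30 units of Zymolyase 100T.** There is no yeast glucan here for its glucanase to digest, but its accompanying protease may assist the detergents.
4. Heat for 30 minutes at 50°C, which is meant to promote protease action. Then leave for 3 hours at 37°C, mixing gently at intervals. Rising viscosity indicates release of long DNA.
5. Purify by phenol:chloroform:isoamyl alcohol extraction and isopropanol precipitation, using wide-bore tips and inversion to limit breakage.
6. Confirm a size near 20 kb on a low-percentage gel. Because the supporting evidence is slight, test new strains with the enzyme omitted in parallel, and pilot any project needing longer inserts.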